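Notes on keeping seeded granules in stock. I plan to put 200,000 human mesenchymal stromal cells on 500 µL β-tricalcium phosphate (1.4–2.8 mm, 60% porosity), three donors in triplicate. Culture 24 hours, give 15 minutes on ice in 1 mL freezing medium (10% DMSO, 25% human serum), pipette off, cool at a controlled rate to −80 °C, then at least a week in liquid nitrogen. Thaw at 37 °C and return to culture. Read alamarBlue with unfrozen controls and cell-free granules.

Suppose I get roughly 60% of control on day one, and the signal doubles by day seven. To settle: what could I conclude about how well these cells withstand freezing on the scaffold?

Standard DMSO freezing was developed for suspended cells. It relies on cryoprotectant reaching every cell, on liquid surrounding the cells as ice forms, and on easy dilution afterwards. The question is whether porous granules provide these conditions.

Draining might seem to leave the cells unprotected. However, DMSO enters cells within minutes, and after 24 hours most cells will sit on the surface or in accessible outer pores. Pipetting removes the free liquid, while capillarity keeps the wettable ceramic filled and coated with medium that still contains 10% DMSO. Substantial extra damage would require that film to dry, which is unlikely in a closed vial cooled promptly.

The same retention makes dilution less complete. The granules might hold roughly 0.2 to 0.3 mL, giving about 1% DMSO if placed directly in 2 mL of medium. That could depress metabolism modestly, but is unlikely to explain a 40% deficit, and an early medium change removes most of it.

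AlamarBlue, for its part, assumes free dye exchange and similar activity per cell. Slow exchange through pores affects the unfrozen granules too, so it largely cancels, and the cell-free granules cover background. Activity per cell can shift after thawing, so 60% is only an approximate guide to cell number. Reading on day one does, however, capture much of the delayed death that an immediate reading would miss.

The result would support the conclusion that these cells withstand freezing on the scaffold moderately well. They retain about 60% of the metabolic activity of controls of equal culture age, and the doubling indicates a viable population that recovers and probably proliferates. It would not establish an exact survival fraction, catch-up with day-seven controls or preserved bone-forming capacity, which needs its own assay.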